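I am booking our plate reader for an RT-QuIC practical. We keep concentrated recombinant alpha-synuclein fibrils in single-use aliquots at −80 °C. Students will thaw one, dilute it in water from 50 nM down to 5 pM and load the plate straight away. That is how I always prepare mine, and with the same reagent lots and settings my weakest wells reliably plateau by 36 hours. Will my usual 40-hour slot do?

Yes, book the 40 hours. Your previous runs are the right guide.

Timing can change when fibrils are frozen after being diluted in water. One snap-freeze and thaw can bring the rise forward, several can bring it further forward, and the most dilute tubes are affected most. Cerebrospinal fluid raises a different issue, because seeds in it show no obvious response to freezing, yet the fluid can accelerate or delay them.

Your students will load their water dilutions as soon as they make them. Only the concentrate has been frozen, exactly as it was for the runs behind your 36-hour figure. You therefore have no reason to adjust the booking or add a handling comparison.

On the day, have each group load replicate wells and unseeded controls, then start your normal program. Afterwards, they should confirm that the controls stayed flat and take each lag as the last reading before fluorescence leaves baseline. They can then plot lag against log10(concentration) and fit the straight portion as you normally do.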